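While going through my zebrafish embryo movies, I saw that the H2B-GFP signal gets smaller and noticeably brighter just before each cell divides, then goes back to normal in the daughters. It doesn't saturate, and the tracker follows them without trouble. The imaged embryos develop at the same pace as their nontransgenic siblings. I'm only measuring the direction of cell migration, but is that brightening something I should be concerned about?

No, that's normal chromosome condensation. As a cell enters mitosis, the same amount of H2B-GFP packs into a smaller volume, so it looks brighter, then spreads out again as the daughter nuclei form. With no saturation, reliable tracking and normal development, you can carry on.

For the direction analysis, just bear in mind that chromosomes separating at anaphase can look like a brief burst of migration. I'd start a new track for each daughter and leave out the frames from condensation until the nuclei have re-formed.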